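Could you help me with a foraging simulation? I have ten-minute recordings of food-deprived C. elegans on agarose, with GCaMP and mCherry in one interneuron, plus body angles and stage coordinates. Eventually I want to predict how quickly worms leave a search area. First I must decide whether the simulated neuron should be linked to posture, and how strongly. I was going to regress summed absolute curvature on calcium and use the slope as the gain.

That slope could lead you to disconnect a neuron whose activity marks the difference between travelling and turning. Stronger undulation usually comes with weaker turning, so overall curvature may hardly change while the path changes considerably. Signed curvature and phase locking can also miss this. Give your model two bending amplitudes, and estimate them as follows.

First, express each frame as roughly 24 signed angles, θ. Perform principal component analysis on a wild-type pool rich in both runs and turns, and reuse those eigenworms throughout, including for simulated postures.

Second, make the crucial separation. The top two eigenworms give the undulating shape, u = (θ·e₁)e₁ + (θ·e₂)e₂. Its amplitude is U = Σ|uᵢ|, and the turning amplitude is T = Σ|θᵢ − uᵢ|. Keep Σ|θᵢ| for reference, remembering that it is generally not U + T.

Third, test that separation. Expect the top four components to account for at least about 85% of variance, u to ripple down the body faster as the worm speeds up, and T to climb on tighter arcs. Inspect its extremes for mistracked frames.

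Fourth, extract forward runs. Treat backing and pausing as separate states, so their calcium signals do not contaminate your gains.

Fifth, align U, T and the total to calcium peaks and average within each worm. Compare a baseline of one to two seconds with a similar peak window, widening both for slow transients. Do so even when whole-recording regressions look empty.

Sixth, repeat with time-shifted GCaMP and with mCherry. Tune the model to reproduce only those changes in U and T that survive these controls and recur across worms. Fit them jointly, since they are not independent. If both are flat, omitting the link is reasonable.

Finally, label any causal link as an assumption, because sensory feedback could produce the same pattern. This neural relationship has been shown for only one cell, so let your own controls decide.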